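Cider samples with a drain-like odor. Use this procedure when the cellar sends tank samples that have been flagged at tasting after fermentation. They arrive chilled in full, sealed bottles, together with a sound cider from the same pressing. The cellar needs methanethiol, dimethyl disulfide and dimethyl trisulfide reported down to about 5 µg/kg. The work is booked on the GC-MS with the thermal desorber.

1. Choose a thin-film SPME sheet plus one glass-jacketed PDMS bar. This choice matters most, because even carbon-loaded probes with steel cores can leave methanethiol undetected, and steel-cored probes may overreport polysulfides.
2. Weigh 3 g of cider into a 20 mL vial, add internal standard, and cap it with both conditioned devices above the liquid. Keep their height constant for repeatability.
3. Leave it unstirred for 150 minutes at 40 °C, since a cooler vial can give weaker, less precise signals.
4. Load both devices into one tube to pool the analytes. Desorb splitless at 240 °C for five minutes onto Tenax TA at −10 °C, then heat the trap to 240 °C to inject.
5. Test sound cider with roughly 10 µg/kg of methanethiol and no other sulfur standard. Look for its peak and for any new disulfide or trisulfide. Performance is inconsistent across laboratories and cannot be assumed in cider.
6. Build curves in that cider to match the matrix. Take the quantitation limit as ten times the lowest standard's response standard deviation, divided by the slope.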